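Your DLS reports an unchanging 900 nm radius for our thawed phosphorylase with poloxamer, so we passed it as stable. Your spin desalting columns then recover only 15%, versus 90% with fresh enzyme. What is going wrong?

Your thawed phosphorylase has most likely aggregated, and the spin columns are trapping the aggregates. The native enzyme should have a radius of roughly 5 to 6 nm, and poloxamer micelles are also far smaller than 900 nm. An unchanging reading can simply mean that aggregates formed before the measurement began and then stopped growing. An additive can halt that growth while leaving nearly all the protein insoluble, so I'd withdraw the stability pass for now.

To confirm it, spin an aliquot at about 15,000 g for 10 minutes and compare protein concentration and activity before and after. Run fresh enzyme in the same poloxamer buffer alongside it, and check the buffer alone by DLS. If most of the thawed protein pellets, that accounts for your 15% recovery. Phosphorylase can also come out of solution reversibly in the cold, particularly the muscle enzyme with AMP and magnesium, so try warming a portion to 25 to 30 °C for 20 minutes before writing it off.

If the protein stays in the supernatant, desalt that and the fresh control side by side. Poor recovery from the thawed sample alone points to smaller aggregates or damaged, sticky protein, which analytical SEC can help distinguish. Poor recovery from both points to the buffer or column conditions, so check the load volume and spin speed, and equilibrate with 100 to 150 mM salt. A 900 nm signal in the blank means you should remake and filter the buffer.

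For the next batch, add about 10% sucrose or 10 to 20% glycerol, because poloxamer protects mainly against surfaces and does less against the other stresses of freezing. Test a few concentrations and choose one where the spun supernatant retains as much protein as never-frozen enzyme, since that can take far more additive than steadying the DLS signal. Include 1 mM fresh DTT and avoid sodium phosphate, which acidifies as it freezes. Snap-freeze small aliquots, store them at −80 °C and thaw quickly. If that still fails, try 50% glycerol at −20 °C so it stays liquid.

You may be able to use this batch's supernatant if its specific activity is normal. Pass future batches only when size, soluble recovery and activity all match fresh enzyme.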